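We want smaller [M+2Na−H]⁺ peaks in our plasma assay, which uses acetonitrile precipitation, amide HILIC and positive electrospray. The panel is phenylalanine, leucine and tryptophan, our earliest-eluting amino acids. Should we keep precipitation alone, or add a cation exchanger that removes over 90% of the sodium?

Cartridges can trap cations such as choline, but your panel includes nothing of that kind. A subtler issue is that removing an interfering substance can raise signals, as washing inhibitors from cat faeces does for parasite PCR.

For cleanup to enlarge an adduct, relief from suppression has to outweigh the loss of sodium. That probably explains why polar amino acids eluting after sodium can show bigger disodium peaks in desalted plasma.

Your three, however, are the earliest and least polar, precisely the group whose adducts fall. The ordinary expectation applies, so add the exchanger. Use a conditioned 30 mg mixed-mode cartridge, keep the flow-through, and elute with 500 µL each of methanol and 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Combine, dry, reconstitute and run as usual.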